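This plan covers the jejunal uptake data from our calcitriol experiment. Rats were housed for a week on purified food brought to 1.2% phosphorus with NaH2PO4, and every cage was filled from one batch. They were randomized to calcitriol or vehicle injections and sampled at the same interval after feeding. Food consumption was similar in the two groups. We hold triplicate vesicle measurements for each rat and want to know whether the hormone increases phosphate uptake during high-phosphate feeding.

Each uptake value arises from a rat's response to its food and its injection, together with animal variation and assay error. Anything that differs systematically between the groups enters the estimated treatment effect.

Food acidity enters that estimate when one group receives extra dihydrogen phosphate and the other does not. Sodium chloride cannot control for the added acid, so those designs need monobasic and dibasic salts blended to match diet pH. Our rats, however, ate similar amounts of a single batch. Phosphate, cations and dietary acid were common to both groups, and the usual analysis applies without another diet arm.

We will average the triplicates for each rat, compare calcitriol with vehicle using Welch's t test, and report the mean difference with its 95% confidence interval. A difference will be interpreted as the hormone's effect on vesicle uptake in rats eating this diet, whose salt we will name. Intestinal findings under high-phosphate feeding are mixed across labs, so readers using other formulations should verify the effect under their own conditions.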